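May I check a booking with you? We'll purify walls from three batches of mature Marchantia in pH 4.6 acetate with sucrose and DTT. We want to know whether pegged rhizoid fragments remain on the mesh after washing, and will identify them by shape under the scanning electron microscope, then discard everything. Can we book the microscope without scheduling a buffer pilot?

Homogenizing plant tissue in acid does make me think of phenolic oxidation, whose products attach to proteins and frustrate their recovery. Your preparations may well darken despite the DTT, probably through wall phenolics and oxidases. For proteomics, you would add 10 mM of the reductant TCEP alongside 20 mM DTT and polyvinylpolypyrrolidone before grinding, since gel filtration can't remove the color.

To mislead you, though, that chemistry must affect what you measure. You aren't extracting protein, and a browned rhizoid is still a recognizable tube under the electron beam. Book the session, and prepare all three batches in the buffer you have.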